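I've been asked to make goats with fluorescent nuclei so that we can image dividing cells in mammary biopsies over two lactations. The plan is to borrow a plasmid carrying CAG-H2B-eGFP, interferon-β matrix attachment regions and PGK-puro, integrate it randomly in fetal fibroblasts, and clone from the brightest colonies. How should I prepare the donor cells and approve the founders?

If I approved founders on green nuclei and lively kids, I would be mistaking early expression for lasting health. Pigs carrying this construct can pass those checks and then develop disabling lameness, tremor and ataxia at three to five months. Excess fusion protein may be responsible, though the attachment regions or selection cassette could be too. For goats this is only a risk, with no timetable I can rely on, but I need these animals for years.

I therefore want one targeted copy with just enough signal. In pigs, IRES-H2B-eGFP in the 3′ untranslated region of one ACTB allele gives fertile animals without the disease. I'll adapt that using Cas9 and 1 kb goat homology arms, preserving the stop codon and native polyadenylation signal and dropping CAG and the extras.

Brightness can fall by about half, so I'll film mitosis in sorted cells first. Before cloning, I'll confirm both junctions and the wild-type allele by PCR. Since the design needs checking in goats, I'll watch founders' gait into adulthood before we expand.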